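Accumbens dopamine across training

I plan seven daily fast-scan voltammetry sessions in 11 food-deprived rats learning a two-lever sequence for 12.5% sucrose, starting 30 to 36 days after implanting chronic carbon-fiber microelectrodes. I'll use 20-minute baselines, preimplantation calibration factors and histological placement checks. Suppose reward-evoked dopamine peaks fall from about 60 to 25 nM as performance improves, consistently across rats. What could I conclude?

My first thought is whether the electrodes could be fading, since preimplantation calibration cannot track sensitivity in the brain. To turn 60 nM into 25, though, they would need to lose nearly 60% of their sensitivity within one week, consistently across rats. Fouling and tissue reactions change most soon after implantation, and these fine chronic electrodes will have had a month to settle. I would expect some uncertainty in absolute concentration, but a fixed calibration error cancels within each rat. A steep shared decline just then seems unlikely.

I also wonder whether the rats simply want the sucrose less. But they are food-deprived, satiety should reset between daily sessions, and their performance is improving, so a large motivational loss fits poorly.

I would conclude that reward-evoked phasic dopamine at these accumbens sites falls by roughly 60% as the sequence is learned, treating the nanomolar values as approximate. That fits a shrinking prediction error as the sucrose becomes expected, although it does not show that the dopamine change causes the improvement. A preserved response to unexpected sucrose, or a signal shifting earlier in the sequence, would strengthen that interpretation.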